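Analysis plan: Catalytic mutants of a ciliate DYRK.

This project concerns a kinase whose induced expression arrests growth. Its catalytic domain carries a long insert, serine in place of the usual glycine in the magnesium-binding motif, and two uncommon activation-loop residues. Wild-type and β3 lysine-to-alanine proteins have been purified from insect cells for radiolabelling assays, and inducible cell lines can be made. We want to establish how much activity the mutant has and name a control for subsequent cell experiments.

Each band in a radiolabelling assay combines phosphate transferred by the kinase with background from the preparation. A mutation removes only as much signal as the enzyme's dependence on that residue allows. Conventional kinases depend heavily on the β3 lysine, but a divergent DYRK can keep about half its activity without it. The evidence is too narrow to predict our enzyme, so we will allow for anything from background to half of wild type or more.

1. Constructs. From the outset, we will add an activation-loop tyrosine-to-phenylalanine mutant, substitutions at both uncommon loop residues and a catalytic-aspartate mutant. We will also change the motif serine to glycine and to alanine, since restoring consensus can itself reduce activity.

2. Conditions. Wild type will be screened on generic substrates, and a time course on the best will define the linear range.

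3. Measurement. All proteins will be assayed together at equal amounts beside a mock purification, with enough replicates to resolve a twofold difference. We will use one unsaturated exposure and a shared linear axis.

4. Calculation. Percentage activity will be 100 × (mutant − mock) / (wild type − mock), reported with its uncertainty. If the lysine mutant reads high while others read low, shared contamination is an unlikely explanation.

5. Cellular comparison. We will tabulate activity, expression and phenotype for every allele. Expression will cover transgene RNA, total transcript and, where possible, protein, because the transgene may lower endogenous expression. Viability tests will distinguish arrest from toxicity.

6. Decision. The control will be a soluble, well-expressed, nontoxic mutant measuring near background. Dominant negativity will carry no weight in this choice, because a half-active protein can suppress a response strongly while much less active ones leave it unchanged.

7. Confirmation. Residual activity will be rechecked on a native substrate once one is available.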